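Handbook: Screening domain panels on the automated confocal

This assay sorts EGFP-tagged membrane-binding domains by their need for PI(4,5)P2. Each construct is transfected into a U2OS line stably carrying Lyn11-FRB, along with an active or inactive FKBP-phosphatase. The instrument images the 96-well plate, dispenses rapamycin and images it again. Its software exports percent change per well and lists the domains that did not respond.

1. Also plate parental cells expressing each domain at matched levels, plus free EGFP wells. Lyn11-FRB may itself displace a domain, and inactive-enzyme wells contain it too.
2. Export mean membrane (M) and cytosolic (C) intensities, and compare 100 × M/(M + C) between lines before dosing. Percent change erases any starting deficit. How often such deficits occur is unknown.
3. Retest nonresponders in parental cells after about 14 hours of constitutive 5-phosphatase IV expression, alongside inactive-enzyme and domain-only wells. This bypasses the anchor. Loss specific to active enzyme supports lipid dependence, possibly indirect.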